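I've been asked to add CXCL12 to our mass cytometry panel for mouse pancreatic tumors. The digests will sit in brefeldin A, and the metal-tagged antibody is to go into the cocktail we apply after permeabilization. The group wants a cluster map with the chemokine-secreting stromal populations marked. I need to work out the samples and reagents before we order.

The instrument will count metal per cell, with no record of whether the antibody was inside or outside. My cocktail reaches both places, and brefeldin A won't clear protein off the membrane. A high cluster could therefore be mostly coated.

That happens in flow cytometry of B16-F10 melanoma digests, where the strong CXCL12 signal of CD34-low αSMA-low fibroblasts is mainly external. It isn't established for pancreatic tumors, so my starting point is a paired run that will show whether we have it too.

I need two aliquots per digest. One gets the CXCL12 conjugate cold, before any fixation, and is then washed. The other gets that same conjugate after permeabilization. Both get all the clustering markers, and each needs its own background control.

If every cluster is near background in the first aliquot, the standard readout will serve. Any cluster with mainly external signal gets annotated "surface-associated CXCL12," and becomes a candidate secretor only with support from sequencing or sorted-cell qPCR. I'll order enough conjugate for both aliquots.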